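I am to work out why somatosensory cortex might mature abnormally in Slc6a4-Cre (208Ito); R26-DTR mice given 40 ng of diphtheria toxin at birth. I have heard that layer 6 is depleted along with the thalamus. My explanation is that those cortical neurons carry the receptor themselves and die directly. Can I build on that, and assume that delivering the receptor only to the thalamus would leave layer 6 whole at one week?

Ordinarily I would define the lesion from week-old reporter brains, but they miss layer 6, whose faint newborn label has vanished by then. Roughly half its Tbr1-positive neurons go missing too.

Direct killing is the likely cause, yet I can't bank on it. Losing thalamic connections could also kill these cells or turn down Tbr1, even with thalamus-only delivery.

I'll image the reporter at birth and day seven, then count each labeled population as a percentage of toxin-treated Cre-negative controls. Layer 6 stays on my counting list for the thalamus-only animals as well.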